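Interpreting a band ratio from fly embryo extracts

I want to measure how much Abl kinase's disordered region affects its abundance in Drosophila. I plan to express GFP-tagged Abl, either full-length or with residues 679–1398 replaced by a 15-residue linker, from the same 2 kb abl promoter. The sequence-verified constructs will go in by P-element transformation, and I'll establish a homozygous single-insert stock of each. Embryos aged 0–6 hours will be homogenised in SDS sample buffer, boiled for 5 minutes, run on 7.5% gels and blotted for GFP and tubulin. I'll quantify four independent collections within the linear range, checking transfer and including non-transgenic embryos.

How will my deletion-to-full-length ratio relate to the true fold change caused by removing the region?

Your two stocks will differ in where the transgene sits as well as in what it encodes. P elements insert at uncontrolled sites, and a 2 kb promoter remains exposed to neighbouring enhancers and chromatin. As a rough guide, identical constructs often differ twofold or more between lines, which could be as large as the effect you want to measure. Four collections will reproduce that bias faithfully, and neither tubulin nor non-transgenic embryos will reveal it.

The deletion also removes roughly 75 kDa, so the shorter protein may transfer more efficiently. That should be a smaller error if your transfer check covers both sizes.

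Your ratio will therefore be approximately the true fold change multiplied by an unknown ratio of expression from the two insertion sites. It could exaggerate, hide or even reverse a modest effect. I would integrate both constructs at the same attP site using phiC31, in the same orientation and background, and match the mothers' copy number because much of the Abl at 0–6 hours is maternally supplied. If you must use P elements, compare several independent insertions per construct, treat each line as a replicate, and measure transgene mRNA to see whether protein per transcript changes.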